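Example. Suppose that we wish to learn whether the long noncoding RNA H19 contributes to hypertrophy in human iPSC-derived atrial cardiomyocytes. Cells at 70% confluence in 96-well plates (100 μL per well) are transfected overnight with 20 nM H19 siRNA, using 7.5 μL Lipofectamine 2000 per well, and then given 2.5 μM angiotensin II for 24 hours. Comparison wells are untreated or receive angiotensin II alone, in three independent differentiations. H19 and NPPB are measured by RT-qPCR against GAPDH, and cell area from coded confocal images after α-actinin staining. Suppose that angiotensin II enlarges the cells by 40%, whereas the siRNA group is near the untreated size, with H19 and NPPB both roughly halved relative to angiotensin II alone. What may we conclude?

Let's list what the siRNA wells receive that the comparison wells don't: an H19-targeting sequence, double-stranded RNA as such, and an overnight exposure to cationic lipid. We would like to credit the first, so we need the other two to be quiet.

Start with the lipid. A 96-well transfection normally takes roughly 0.2 to 0.5 μL of Lipofectamine 2000. We have 7.5 μL, about 15 to 40 times as much, and an amount suited to a six-well plate. With only 2 pmol of siRNA to complex, most of it is free to damage membranes and mitochondria. Could that erase a 40% enlargement? We need only a loss of about 29% in projected area, which injured cardiomyocytes can easily produce by retracting and rounding. At this dose we should expect substantial death and detachment too, so we would be imaging selected survivors.

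Does the qPCR rescue us? Injured cells may stop responding to angiotensin II, and losing cardiomyocytes preferentially over other cells could lower both H19 and NPPB relative to GAPDH. Some knockdown may be real, but halving both transcripts doesn't show that one drove the other. Coding the images cannot separate these explanations either.

We might also worry about off-target silencing from a single siRNA. That is possible at 20 nM, though it is a much smaller concern than the lipid.

So we may conclude that angiotensin II enlarges these cells, but not that H19 contributes. Transfection toxicity is the likeliest explanation for the apparent rescue. We should check whether 7.5 μL was really the undiluted volume per well, then titrate around 0.1 to 0.5 μL while checking cell counts, viability and sarcomere structure. We then repeat with lipid alone, non-targeting siRNA and two independent H19 siRNAs, each with and without angiotensin II. A blunted response specific to H19 knockdown in healthy cells would support the claim.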